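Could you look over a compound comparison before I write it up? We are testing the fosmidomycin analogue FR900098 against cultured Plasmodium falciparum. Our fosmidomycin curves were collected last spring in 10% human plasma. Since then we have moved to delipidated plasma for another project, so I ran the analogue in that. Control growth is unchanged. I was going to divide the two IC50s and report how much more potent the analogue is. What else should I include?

Rerun both compounds together in matched media before dividing anything. The medium change alone could make fosmidomycin look about three times as potent. Even 10% plasma provides lipid, probably geranylgeraniol, that parasites salvage when their own isoprenoid synthesis is inhibited. Your untreated controls never needed that supply.

Keep part of each donor's plasma whole and extract the rest. Dialyze the extracted portion, then add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to its medium. For fosmidomycin in that medium, pilot twofold steps sixteenfold above and below a third of last spring's IC50. Leave room for the analogue's IC50 to rise in whole plasma, but measure its shift separately. The evidence is limited even for fosmidomycin.

Compare the compounds within each donor and medium, and summarize those ratios and the whole-to-delipidated ratios as geometric means. Check rescue with 5 µM geranylgeraniol over a much higher drug range.

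Name the medium beside every potency. Some salvage persists after delipidation, and lipid-rich albumin carries geranylgeraniol too, so neither gives you an unprotected baseline.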